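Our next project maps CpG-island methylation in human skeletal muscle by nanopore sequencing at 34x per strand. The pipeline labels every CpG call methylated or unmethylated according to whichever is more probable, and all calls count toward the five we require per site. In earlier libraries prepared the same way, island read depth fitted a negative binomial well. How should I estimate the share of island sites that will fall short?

Use your negative binomial. Scale the island mean to the planned depth, keep the fitted dispersion, and sum the probabilities of zero through four calls. Multiply by the number of island sites for the expected count.

Coverage models can badly underestimate island losses when a confidence filter comes before the minimum, because rejected calls cluster at particular sites. Your pipeline counts every call, so that source of loss is absent. A site falls short only when too few reads cover it, which your fitted distribution already describes. No extra allowance is needed.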